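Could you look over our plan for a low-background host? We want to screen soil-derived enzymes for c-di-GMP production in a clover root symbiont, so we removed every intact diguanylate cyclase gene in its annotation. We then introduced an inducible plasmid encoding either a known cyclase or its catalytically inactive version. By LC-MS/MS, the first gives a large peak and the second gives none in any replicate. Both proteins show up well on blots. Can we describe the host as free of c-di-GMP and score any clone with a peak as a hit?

You first need to measure the host carrying empty vector. An inactive cyclase can drive c-di-GMP below detection in a deletion strain that otherwise has about as much as wild type. If yours behaves that way, inserts that do nothing would score as hits. The dead protein might interfere with surviving enzymes or encourage degradation, and good blots and consistent replicates exclude neither.

This behavior is documented in one strain, with mixed findings elsewhere, so test your symbiont as follows.

1. Grow wild type with empty vector beside the host with empty vector, active cyclase or inactive cyclase. Match inducer, antibiotics and growth phase.

2. Use the empty-vector host as your screening baseline. Active minus empty is the net effect of expression, and inactive minus empty is the dead protein's effect. Active minus inactive tests the need for catalysis but may exaggerate the gain.

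3. Enter missing peaks as upper bounds. If only the inactive culture lacks a peak, its fold reduction is at least the baseline divided by the detection limit.

4. If the host retains c-di-GMP, examine its cyclase pseudogenes. Look for complete catalytic domains after the stop or frameshift, and for nearby start codons. Restart or readthrough can produce working enzyme.

5. Express each candidate through to its intact ortholog's stop codon, tagging both ends to reveal fragments. Compare c-di-GMP against empty vector and a version without the catalytic domain.

6. Delete positive candidates from the host and compare each new strain with its immediate parent. Overexpression shows only what a gene can do, and several sources may contribute.

Confirm with a riboswitch reporter across your screening media and sampling times. If the empty-vector host also gives no signal, describe it as having no detectable accumulation under those conditions, and quote the limit.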